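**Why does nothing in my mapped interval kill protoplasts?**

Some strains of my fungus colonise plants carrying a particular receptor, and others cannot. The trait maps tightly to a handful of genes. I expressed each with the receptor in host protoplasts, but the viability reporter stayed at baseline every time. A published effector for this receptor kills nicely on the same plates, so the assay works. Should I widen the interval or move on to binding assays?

Mapping can only find things that differ between strains. If all your strains carry the published effector, it is invisible to your map, and what you mapped may be a suppressor active in the colonisers. A suppressor paired with a resting receptor gives exactly the flat readings you describe. Keep the interval for now and ask whether any candidate rescues cells from that effector. Next time, include this in the first screen.

1. Inspect the effector across your strains. Finding it intact and expressed in colonisers points towards suppression. Finding it inside your interval, with presence, sequence or expression explaining the trait, points towards simple recognition. For readers with no known effector, negative pairs cannot rule candidates out.

2. Obtain each candidate from both kinds of strain. Any protein or expression difference earns a gene its place. Remove signal peptides if recognition happens inside the cell.

3. Keep your working host system, and confirm that killing requires the effector. If the receptor kills unaided, use less.

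4. Transfect side by side the receptor only (B), receptor and effector (D), receptor and each allele, and **receptor, effector and each allele (S)**. Do not dilute the effector to make room for a third plasmid, because that could mimic rescue. Fix its dose and pad the other mixtures with neutral DNA. Add matching wells without receptor to spot toxic or reporter-altering constructs.

5. Score (S − D)/(B − D) within each batch. Repeatable rescue by the coloniser's allele alone, even if incomplete, supports suppression provided neither allele affects baseline. Receptor-dependent killing by only the blocked strain's allele supports recognition.

6. See whether those alleles predict colonisation throughout your collection. Leave unassayed variants unclassified.

Binding is no shortcut, since unrecognised variants can bind and even show phosphorylation. How often suppressors explain such loci is not established, which is why you test both possibilities.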